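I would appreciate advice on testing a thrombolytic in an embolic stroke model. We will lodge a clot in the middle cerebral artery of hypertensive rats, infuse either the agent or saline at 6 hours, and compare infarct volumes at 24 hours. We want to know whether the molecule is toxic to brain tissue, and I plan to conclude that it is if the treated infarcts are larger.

Your saline rats will generally stay occluded, so only the treated ones get late reflow. With a snare in hypertensive rats, reopening at 6 hours yields about 1.5 times the permanent 24-hour infarct, though reopening at 2 to 4 hours matches it. That varies between labs and needs checking with clots, so record who recanalizes. Add a randomized snare experiment with permanent occlusion, 6-hour release with saline, and 6-hour release with your agent. Look at 7 days or later before claiming extra tissue loss, and base the toxicity verdict on the two released groups.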